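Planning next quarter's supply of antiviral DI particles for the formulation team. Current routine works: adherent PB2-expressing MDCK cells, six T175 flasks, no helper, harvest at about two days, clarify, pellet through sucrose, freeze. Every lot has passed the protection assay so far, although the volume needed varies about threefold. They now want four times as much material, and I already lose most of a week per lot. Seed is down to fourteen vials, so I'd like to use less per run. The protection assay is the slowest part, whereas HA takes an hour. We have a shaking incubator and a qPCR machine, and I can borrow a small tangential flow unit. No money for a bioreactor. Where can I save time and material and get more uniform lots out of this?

I'd stay adherent and make fewer, larger, pooled lots. Five five-layer flasks give you about four times the area, and each pool needs only one protection assay. Suspension culture in your shaker is a good later option, but adaptation could take the quarter.

Save seed by expanding one or two vials under your current conditions into a hundred or so single-use working aliquots, then checking potency and deletion identity. Don't simply dilute it further, because lower input can reduce protection while HA and plaque titers look normal. The likely reason is that your cells supply PB2, so particles lacking the DI segment can multiply when there's little coinfection to restore it. If you want to try, compare protection from your usual input and threefold and tenfold less in small flasks first.

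Replace pelleting with tangential flow, since pellet recovery may explain some of your variation. Clarify, concentrate 10 to 20 times on a 300 kDa membrane at low pressure, and exchange about five volumes into the formulation team's buffer. Split the first harvest between both methods to compare recovered activity, and keep the sucrose step if they need that purity.

For uniformity, fix the cell passage range, density, inoculum per cell, trypsin lot and harvest time. Use HA and junction-specific RT-qPCR to follow recovery, but release lots on protection, since both also count inactive particles. When you change seed or scale, also compare DI copies with segments 5 and 8, as a falling ratio suggests segment loss. Run a short dilution series against one frozen reference lot, which shows how much of that threefold spread is assay noise, and supply single-use aliquots labeled by relative potency.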